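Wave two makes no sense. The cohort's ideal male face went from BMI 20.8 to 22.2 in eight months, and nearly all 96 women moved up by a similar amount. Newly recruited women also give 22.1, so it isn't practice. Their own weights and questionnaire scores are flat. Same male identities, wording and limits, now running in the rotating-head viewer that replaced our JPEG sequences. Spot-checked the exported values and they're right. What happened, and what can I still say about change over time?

The new viewer almost certainly caused the shift. Men's faces tend to be set heavier in 3D with more than one view than in frontal photographs, by about as much as you see. A nearly uniform rise of 1.4 units, matched in new recruits, is what you'd expect from changing the instrument.

Why formats differ is uncertain. Rotation reveals cheek and jaw depth, so the same weight may look leaner or more muscular than in a JPEG. The viewer could also be narrowing faces through its camera distance, lighting or aspect ratio. Less likely, it applies a different shape change per BMI unit, which correct exports wouldn't reveal. Overlay frontal screenshots on the old JPEGs at both limits and the midpoint. A constant mismatch suggests rendering settings, one that grows towards the limits suggests morph scaling, and a match points to rotation.

Then measure your own viewer's offset by having 30 or so of the cohort do both versions in counterbalanced order. If the JPEGs give about 20.8 again, you have your explanation. Better still, rerun all 96 on the JPEGs soon, which gives you a direct measure of change.

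For now, you can't claim that the mean preference either changed or stayed stable, because time and format are confounded. You can report that women largely kept their relative positions, supported by the correlation between waves. With the paired data, you can subtract the format offset, carrying its uncertainty into your confidence interval. If the old task can't be restored, treat wave two as the new baseline and freeze the viewer settings.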